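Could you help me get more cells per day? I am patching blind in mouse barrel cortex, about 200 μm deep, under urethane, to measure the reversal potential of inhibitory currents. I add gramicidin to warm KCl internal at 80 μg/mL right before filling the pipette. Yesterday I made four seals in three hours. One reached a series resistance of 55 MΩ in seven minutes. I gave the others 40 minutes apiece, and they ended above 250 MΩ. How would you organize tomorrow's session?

It would be a mistake to conclude that those three cells needed a full hour, or that the quick one must have ruptured. Seven minutes is normal for your solution in living cortex. Patches that have not reached 100 MΩ by minute 10 reportedly stay unusable, so about 90 minutes of yesterday could have gone to new neurons.

Tomorrow, time every attempt from the gigaseal and read series resistance at least once a minute. Begin collecting data as soon as it plateaus under 100 MΩ. If it is still higher at 10 minutes, withdraw and take a new pipette. Do not let a gentle downward slope talk you into staying.

Verify each success by breaking in at the end. If the patch was intact, the GABA-A reversal potential should jump toward 0 mV.

The time limit is a working rule that has not been formally tested, so graph every attempt. Should most keep failing, mix new solution first. Should your successes only just make the deadline, follow a few slower patches and extend it only if they prove usable.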